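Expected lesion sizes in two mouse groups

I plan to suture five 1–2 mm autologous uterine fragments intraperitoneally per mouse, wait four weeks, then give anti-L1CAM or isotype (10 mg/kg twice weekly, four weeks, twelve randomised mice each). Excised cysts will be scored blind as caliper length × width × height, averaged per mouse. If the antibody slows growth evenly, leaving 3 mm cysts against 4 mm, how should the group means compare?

Caliper volumes come mainly from work on firm, solid tumours, and they assume that a lesion resists the jaws, keeps a consistent shape and consists of the tissue you care about. Your grafts will be small, soft and largely fluid-filled, so those assumptions deserve a check.

Treating a rounded cyst as a cuboid overstates its volume about 1.9-fold. With growth slowed evenly, however, both groups should have similar shapes, so that factor cancels in the ratio. Softness matters a little more, because the jaws can compress a cyst. If every dimension read roughly 0.2 mm short, the treated-to-control ratio would only move from 0.42 to 0.40. Erasing the difference would take a group-specific error of a full millimetre on each axis, which is implausible for intact cysts measured blind.

The fluid also means that you are measuring cyst size rather than cell mass, and a punctured cyst will collapse. Occasional ruptures would add scatter, but nothing here suggests that they would favour one group. Measure promptly with light contact and record any leaks.

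You should therefore expect means of about 27 mm³ with anti-L1CAM and 64 mm³ with isotype, making the treated mean about 42% of control, a reduction of roughly 58%. The corresponding spherical volumes are about 14 and 34 mm³, which give the same ratio. Your scoring should show that difference faithfully, with the twelve per-mouse averages in each group as the units of comparison.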